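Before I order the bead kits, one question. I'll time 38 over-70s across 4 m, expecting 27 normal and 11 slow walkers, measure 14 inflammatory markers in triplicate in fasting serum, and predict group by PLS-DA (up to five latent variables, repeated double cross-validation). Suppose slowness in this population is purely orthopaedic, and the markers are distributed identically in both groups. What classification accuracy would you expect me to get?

With identical marker distributions, a new person's serum tells us nothing about their walking group. Could the model look successful anyway? With 14 markers and 38 people, PLS-DA will find chance correlations, and the fitted score plot may look persuasive. But double cross-validation chooses the latent variables in the inner loop and scores people held out of the whole fit. Provided scaling and any marker selection stay inside the loops, and triplicates are averaged per person, we get no systematic advantage from overfitting. Our particular sample can still be lucky, and repeating the splits won't remove that luck.

Now we need to work out what chance means with unequal groups. Calling everyone normal scores 27/38, or 71%. If we call a fraction q slow without any real information, expected accuracy is 0.71(1 − q) + 0.29q. Calling half slow gives 50%, calling them slow at their actual frequency gives 59%, and calling only 15% slow gives 65%. The usual PLS-DA threshold favours the larger group, so we will probably sit towards that upper end.

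We should therefore expect chance performance, with raw accuracy of roughly 60–70%, or nearer 50–55% with a class-balanced decision rule. A single cohort could land roughly ten points either side. Balanced accuracy should be around 50% and AUC around 0.5, with most slow walkers missed under the usual threshold. If we rerun the whole procedure with permuted labels, our result should sit within that distribution.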